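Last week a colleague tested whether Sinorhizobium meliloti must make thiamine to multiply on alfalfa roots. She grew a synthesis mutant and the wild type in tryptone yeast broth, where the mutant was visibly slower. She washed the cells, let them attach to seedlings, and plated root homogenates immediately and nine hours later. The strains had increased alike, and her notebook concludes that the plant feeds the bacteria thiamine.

Her conclusion is premature, because the bacteria may have arrived already provisioned. Nine hours allows few divisions, and slowness in broth says little about how long internal thiamine lasts on roots. She should grow both strains in defined medium containing either abundant thiamine or a yield-limiting dose that leaves cells alive. Each culture then goes onto seedlings with and without added vitamin, for a longer time course. Doublings are log2(final count/attached starting count). Plant supply becomes worth pursuing if the depleted mutant keeps pace throughout. If it alone falters and thiamine restores it, stored vitamin probably explains her result.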